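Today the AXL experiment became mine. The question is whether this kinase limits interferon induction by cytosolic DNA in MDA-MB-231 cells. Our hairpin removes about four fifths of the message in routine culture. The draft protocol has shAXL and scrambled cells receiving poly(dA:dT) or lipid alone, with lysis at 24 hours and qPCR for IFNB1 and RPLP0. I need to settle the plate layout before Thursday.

I am adding AXL wells for every sample. Transfected DNA can bring a silenced message back within 24 hours, so equal IFNB1 might only mean equal AXL. Steady expression in scrambled cells would not exclude that. The supporting evidence is narrow, so I will look without assuming.

Using ΔCq = Cq_AXL − Cq_RPLP0, I will compute 2^−(ΔCq_shAXL − ΔCq_scrambled) for each treatment. Lipid alone should give about 0.2. If DNA brings it near 1, unchanged IFNB1 settles nothing, and I will switch to AXL knockout or an acute inhibitor.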